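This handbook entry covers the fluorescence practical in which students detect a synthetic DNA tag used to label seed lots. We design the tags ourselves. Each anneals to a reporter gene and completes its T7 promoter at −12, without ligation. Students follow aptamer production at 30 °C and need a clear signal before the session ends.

1. Order the non-template strand as one piece. Nicking it at −12 roughly doubles response time, although keeping the template whole may seem safer.
2. End the template strand's 3′ end at −12, and let the tag dock upstream and supply the remaining template bases. This nick allows nearly intact performance.
3. Before teaching, compare early slopes for both placements against intact and tag-free controls, matching transcript and enzyme batch. The exact ratio is uncertain, and saturated endpoints conceal it.
4. Split the non-template strand only when you want a deliberately slow reaction.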